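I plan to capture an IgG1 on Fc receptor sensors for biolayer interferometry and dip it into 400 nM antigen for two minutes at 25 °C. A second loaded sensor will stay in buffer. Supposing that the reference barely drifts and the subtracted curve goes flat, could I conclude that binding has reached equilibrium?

Your reading depends on a reversibly held layer staying put after its surroundings change. Such layers can come loose unnoticed, and the loss gets interpreted as something else. Loosely weighted microneedles, for instance, can lift out of skin under a liquid reservoir, making a drug seem unable to cross.

In your case, departing antibody could cancel arriving antigen. You would underestimate the plateau and probably overestimate the observed rate.

So flatness would not establish equilibrium. Antigen binding speeds the release of some antibodies, and a buffer reference cannot report that. The evidence on Fc receptors is thin, so test your pair. Run equally loaded sensors in 400 nM antigen, unrelated protein and buffer well beyond the plateau; five to ten minutes can suffice. If only the raw antigen trace falls faster than the reference, couple the antibody covalently and measure there.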